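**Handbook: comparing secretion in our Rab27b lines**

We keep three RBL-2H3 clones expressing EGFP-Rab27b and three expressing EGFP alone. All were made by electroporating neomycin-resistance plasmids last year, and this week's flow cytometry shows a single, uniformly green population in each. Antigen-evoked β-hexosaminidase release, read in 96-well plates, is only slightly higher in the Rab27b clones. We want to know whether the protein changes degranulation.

A small difference can mislead after transient transfection, when secretion from nonexpressing cells dilutes the effect. In that case, G418 from 24 to 48 hours after electroporation can enrich the cells carrying the plasmid. These clones already express their constructs uniformly, so there is nothing to enrich. Follow the standard assay.

1. Keep all clones in their usual medium and plate equal viable numbers, because culture conditions and density affect secretion.
2. Sensitize them with the same IgE preparation, so that receptor loading is comparable.
3. Wash, then add antigen or buffer alone. The buffer wells reveal any difference in spontaneous release.
4. Divide supernatant activity by the sum of supernatant and lysate activities, which corrects for the enzyme content of each well.
5. Repeat on separate days and compare the groups with clones as the replicates, because individual clones can differ for reasons unrelated to the insert.

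Report the difference with its uncertainty. If it stays small, accept that the effect is small or absent under these conditions.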